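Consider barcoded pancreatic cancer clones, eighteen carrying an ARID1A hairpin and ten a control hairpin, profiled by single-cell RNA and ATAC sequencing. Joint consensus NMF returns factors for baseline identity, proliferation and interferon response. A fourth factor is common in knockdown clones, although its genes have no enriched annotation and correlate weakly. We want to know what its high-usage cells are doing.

Suppose each cell independently derepresses each of G susceptible genes with probability p. Two cells each express about Gp genes but share only Gp², a tenth when p is 0.1. NMF can still reduce its error by fitting their average, producing a factor that no cell resembles.

Three predictions follow. First, high-usage cells should differ, so measure their median pairwise Pearson correlation over the factor's top 20 genes. Second, the summed variance, Gp(1 − p), rises with p below one half. Median clone usage should therefore show a positive Spearman correlation with dispersion, the median distance to the clone centroid in 30 principal components. Third, another line may reproduce this behavior with different susceptible genes.

Noise also yields factors, so permute each gene independently and refit at the same rank 30 times. Require lower similarity, and stronger correlation with observed dispersion, than null factors give. Seek support from ATAC peak entropy, and recheck at matched depth within knockdown clones.

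Agreement supports an axis of transcriptional variability. Missing enrichment alone does not.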